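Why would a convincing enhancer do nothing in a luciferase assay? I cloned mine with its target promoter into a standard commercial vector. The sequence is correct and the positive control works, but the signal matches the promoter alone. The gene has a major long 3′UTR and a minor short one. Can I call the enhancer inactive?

You have only failed to detect increased transcription. Some enhancers improve cleavage at weak polyadenylation sites, though how many is unknown, and the usual SV40 site is too efficient to reveal this. Remake both plasmids with SV40's site fully swapped for about 100 base pairs around your gene's proximal site. Compare the enhancer's fold effect in each pair at equimolar doses. A real rise confined to the proximal pair points to processing, which reduced read-through would support. Then perturb the endogenous enhancer under activating conditions and measure isoforms, since total mRNA may hardly change.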